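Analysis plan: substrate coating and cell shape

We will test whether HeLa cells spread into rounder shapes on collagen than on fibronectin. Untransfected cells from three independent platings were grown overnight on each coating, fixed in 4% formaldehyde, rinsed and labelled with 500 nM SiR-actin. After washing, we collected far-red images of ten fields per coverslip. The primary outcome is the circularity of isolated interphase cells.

The existing images will be analysed with no change of stain. SiR-actin is a concern in living HeLa cells, where it stabilises filaments and can cause blebs and aggregates, especially with verapamil. A live experiment would therefore call for the weaker-binding SiR-XActin. These cells, however, were fixed before labelling, so their shapes were set before the probe arrived. SiR-actin suits such samples because it is bright and survives washing.

The analysis will proceed as follows.

1. We will code the file names to hide the coating.
2. We will subtract background and apply one segmentation rule to all images, checking a sample of outlines by eye.
3. We will exclude mitotic cells, touching cells and cells cut by the image border.
4. We will calculate circularity as 4π × area / perimeter², keeping pixel size and smoothing constant because both affect the perimeter.
5. We will average by coating within each plating and report the mean paired difference with its confidence interval, treating platings as the replicates.

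A consistent difference will be attributed to the coating.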